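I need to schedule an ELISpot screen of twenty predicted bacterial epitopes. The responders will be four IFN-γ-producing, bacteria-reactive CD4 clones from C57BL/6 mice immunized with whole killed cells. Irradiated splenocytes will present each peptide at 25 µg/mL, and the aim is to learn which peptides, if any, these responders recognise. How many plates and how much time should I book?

Bacterial priming followed by peptide recall makes me pause. With cells straight from a mouse, it can miss good tetramer epitopes, probably because each specificity is a sliver of a very diverse response. There I would immunize with peptides and recall with killed bacteria beside peptide-only wells, which means allowing twelve days for new mice.

But that problem requires the relevant cells to be rare in the well. In a clone they all share one specificity, so the right peptide addresses the whole population, however uncommon its ancestor was.

Direct peptide recall will do. Twenty peptides plus medium, irrelevant peptide, killed bacteria and ConA, in triplicate, come to 72 wells per clone. I'll book four plates and one week for coating, incubation and reading.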